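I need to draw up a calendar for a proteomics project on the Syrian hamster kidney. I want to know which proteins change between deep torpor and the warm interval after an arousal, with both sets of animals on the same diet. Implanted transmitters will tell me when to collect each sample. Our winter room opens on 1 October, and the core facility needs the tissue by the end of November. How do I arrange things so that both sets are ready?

The protein comparison depends on having animals that are already cycling in November. If I just chill the room and shorten the days, I should expect about three months before hibernation, which means January and no samples.

Feeding is the other thing I can schedule. In one outbred stock, a cold lead-in followed by stepped restriction gets almost all animals started about a month after cooling begins. Food shortage is probably responsible, though stock, weight and housing may contribute. Both my sampling groups would be equally rationed, and I can accept a result that describes rationed hibernators. I will therefore run the first cohort as a pilot, copying the whole schedule.

1. Before October, I will finish the implants and agree with the veterinarian when to warm and refeed. Failed arousal can be fatal.
2. From 1 October, I will hold the room at 5 °C with 8 hours of light, and leave it that way throughout.
3. On 22 October, I will select animals of 115–135 g. Those over 140 g often fail to hibernate normally.
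4. I will randomize weight-matched animals to rations or free feeding. The ration will be 10 g on the first day, 5 g on the second and 3 g daily after that. Everyone will get the same chow, since seeds hold more energy per gram.
5. I will log core temperature every 90 minutes for four weeks, looking for entry around 1 November and scoring repeated spontaneous rewarming separately.

It is tempting to trim the lead-in. However, with short-day priming, an 8–10 g ration and just one cold week before restriction, about half of normal hamsters stop cycling. Brief acclimation and underfeeding are both possible reasons, so I will keep the three weeks as a precaution and allow for failed arousals anyway.

Earlier onset on rations would confirm the trigger. Equally early onset would point to my animals or housing, and none would mean that the schedule has not transferred. If they enter early and keep rewarming, I will collect both sets in mid-November.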